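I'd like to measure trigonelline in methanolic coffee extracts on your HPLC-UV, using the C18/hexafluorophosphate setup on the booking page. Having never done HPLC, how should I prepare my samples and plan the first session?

Book about half a day with a trained user, and aim to get a good standard and one or two trial extracts running. The key preparation step is diluting away the methanol, which otherwise broadens or splits early peaks such as trigonelline. With dilute hexafluorophosphate (around 5 mM), even 1 µL of undiluted extract may give distorted peaks that change between runs.

1. Get the setup's exact eluent recipe beforehand, and ask about waste handling. Hexafluorophosphate can slowly release HF in acid, so use fresh eluent, gloves and eye protection.
2. Dilute extracts 20-fold with eluent and pass them through 0.2 µm filters into labelled vials. Prepare a methanol blank identically.
3. Make a 1 mg/mL trigonelline stock in water (1.27 mg/mL if using the hydrochloride), then standards of 2, 5, 10, 25 and 50 mg/L in eluent.
4. Have your trainer show you purging, then equilibrate for about 30 minutes with detection at 265 nm.
5. Inject a middle standard five times, looking for steady retention and area RSD below 2%.
6. Run the blank, standards, an extract and that extract spiked with standard. The spike should enlarge one peak without adding a shoulder. Adjust the dilution to fit your calibration range. Overlay repeat extract injections. If shapes vary, inject less or ask about raising a low salt concentration to 20 mM.
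7. Finish with the facility's wash, removing salts before using strong solvent.

Let the first extract run long, since caffeine and chlorogenic acids elute later and can appear in your next injection.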